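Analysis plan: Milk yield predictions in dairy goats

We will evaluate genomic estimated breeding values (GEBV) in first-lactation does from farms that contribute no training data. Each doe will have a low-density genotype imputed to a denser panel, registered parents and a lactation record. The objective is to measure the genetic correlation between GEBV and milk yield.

We will estimate the GEBV residual variance, because fixing it near zero presumes a heritability of 1. In beef cattle with imputed genotypes and recorded pedigrees, estimates reach as low as roughly 0.4. For goats, we will presume neither full heritability nor a deficit.

A pedigree-based bivariate REML model will fit a mean for GEBV and contemporary group for yield. Both additive variances, both residual variances and both covariances will be free, since does supply both records. We will report GEBV heritability (additive over total variance) beside the genetic correlation, with standard errors for each.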